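A hasty reader of fish-tank data might conclude that an antibiotic never disturbed the water's bacteria. Yet communities that shift during low-dose treatment can resemble controls a week after it stops, possibly because water changes remove both drug and microbes. In general, groups that end alike may have differed earlier.

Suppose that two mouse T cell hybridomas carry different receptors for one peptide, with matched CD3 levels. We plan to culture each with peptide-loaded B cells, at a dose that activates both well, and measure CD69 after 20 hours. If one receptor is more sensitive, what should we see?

| Role | Tanks | Hybridomas |
|---|---|---|
| Trigger | Antibiotic | Peptide |
| Contrast | Treated versus control | Stronger versus weaker |
| Possible eraser | Water exchange | Catch-up to a plateau |

Suspect a small gap or none, which would invite a false verdict of equal sensitivity. Unlike the tank signal, this contrast can vanish while the stimulus is still present, so sampling at the end of exposure won't protect it.

In Jurkat cells, overnight CD69 can conceal a sensitivity difference of about tenfold that shows at four hours. Start there, but check the hybridomas at 2, 4, 6 and 20 hours. Compare them when the stronger line has cleared background and is still climbing, with anti-CD3 controls timed to match.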